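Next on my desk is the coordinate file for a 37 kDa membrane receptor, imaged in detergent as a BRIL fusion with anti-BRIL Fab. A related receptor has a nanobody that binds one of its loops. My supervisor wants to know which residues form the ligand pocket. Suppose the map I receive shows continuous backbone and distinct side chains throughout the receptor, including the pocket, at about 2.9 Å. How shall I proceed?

The usual first move is to build straight into the map, and that is right here. I would consider grafting the relative's loop and enlarging its nanobody with NabFab if BRIL were sharp and the receptor blurred, as happens with human MTCH2. But the side chains in this map belong to the receptor itself, so this fusion has already done its job, as BRIL does for various membrane proteins. I will keep the construct, trace the chain, refine the coordinates and list the pocket residues for my supervisor.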